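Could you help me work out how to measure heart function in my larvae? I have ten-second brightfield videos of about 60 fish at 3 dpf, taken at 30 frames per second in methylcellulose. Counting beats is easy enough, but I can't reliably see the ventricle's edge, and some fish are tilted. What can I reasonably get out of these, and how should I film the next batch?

You can get heart rate, gross rhythm and atrioventricular block, even from tilted fish. Plot intensity over each chamber in Fiji and count peaks. Skip fractional shortening and ejection fraction, since unclear edges, tilt and only 10 to 15 frames per beat make them unreliable.

For the next batch:

1. Mount larvae on their sides in 1% low-melt agarose, with the eyes superimposed.
2. Film at 100 frames per second or more, using a 10x or 20x objective and exposures under 5 ms.
3. Sharpen edges with DIC or oblique illumination, or ideally use myl7:GFP fish.
4. Hold them at 28 °C and keep tricaine low and consistent, since both affect rate.

Then measure diastolic and systolic ventricular area over five beats, blinded, to calculate fractional area change.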